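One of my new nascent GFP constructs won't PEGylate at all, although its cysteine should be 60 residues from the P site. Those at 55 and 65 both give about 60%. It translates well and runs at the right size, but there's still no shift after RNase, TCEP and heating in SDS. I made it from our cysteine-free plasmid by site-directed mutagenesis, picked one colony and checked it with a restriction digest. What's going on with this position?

Most likely your clone has no cysteine, because the colony you picked carried the cysteine-free parent plasmid. Some template often survives mutagenesis, and it would give a well-translated protein of the same size. A digest can't tell the two apart unless the mutation creates or removes a site.

The position itself is very unlikely to be responsible. At 60 residues from the P site it should be well outside the tunnel, as its neighbours confirm. RNase, TCEP and hot SDS should also have removed any protection from the ribosome, folding or a disulfide.

Sequence the plasmid before doing more labelling, covering the whole coding region, and send three or four more colonies at the same time if you still have the plate. Meanwhile, check the primer sequences you actually ordered for a cysteine codon in the right frame and position, since a design error would affect every colony.

If the primers are right but all the clones are parental, repeat the mutagenesis with 1 to 10 ng of template and digest with DpnI for one to two hours at 37 °C. Transform an identically treated control without polymerase, which should give few or no colonies, and sequence three clones from the real plate. If it fails again, ordering the region as a synthetic fragment is usually quicker than optimising.

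If the cysteine is present, suspect a mix-up in the PCR template or mRNA, and remake both from the sequenced miniprep. Check too that the reverse primer used for truncation doesn't overlap the site and restore the original codon. Then repeat the denatured labelling beside the 55 construct as a positive control. Remove the TCEP or keep it well below the PEG-maleimide concentration, because it also reacts with maleimides and can make this test falsely negative.

If the 55 and 65 constructs were also checked only by digest, add them to the sequencing order, as labelling shows they have a cysteine but not where it is.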